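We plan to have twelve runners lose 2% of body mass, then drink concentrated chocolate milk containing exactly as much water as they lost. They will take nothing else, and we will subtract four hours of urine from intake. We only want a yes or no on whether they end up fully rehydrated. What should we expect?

You are treating whatever isn't collected as kept, and such totals run high when something else contributes. Similarly, nitrite overstates early benzene breakdown in diluted cultures, probably because microbes also make it while consuming vitamins. Here, concentrated milk can be malabsorbed after exercise, even without known lactose intolerance, and water lost in stool would count as retained. That can overturn a comparison between drinks.

It can't overturn your answer, though. You replace only what was lost, so continuing urine output already leaves a deficit, and stool can only deepen it. Expect a no. Collect urine as planned, subtract it, and report that the runners remain short by at least that volume.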